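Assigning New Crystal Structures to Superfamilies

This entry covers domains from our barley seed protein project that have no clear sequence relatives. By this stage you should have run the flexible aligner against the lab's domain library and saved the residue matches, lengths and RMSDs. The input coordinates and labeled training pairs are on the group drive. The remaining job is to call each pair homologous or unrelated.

1. Retain the N residue matches, because flexibility helps find corresponding positions.
2. Reload the untouched Cα coordinates. Bending makes unrelated domains fit well too, even with bend penalties, so the bent RMSD discriminates less well.
3. Superpose all matches as one rigid body and record the RMSD. Leave outliers in, because their misfit is evidence.
4. Score RMSD − mN, since length matters too. Set m and the cutoff from the training pairs, and accept low scores.
5. View strongly hinged rejects, because real relatives can fail a rigid fit.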